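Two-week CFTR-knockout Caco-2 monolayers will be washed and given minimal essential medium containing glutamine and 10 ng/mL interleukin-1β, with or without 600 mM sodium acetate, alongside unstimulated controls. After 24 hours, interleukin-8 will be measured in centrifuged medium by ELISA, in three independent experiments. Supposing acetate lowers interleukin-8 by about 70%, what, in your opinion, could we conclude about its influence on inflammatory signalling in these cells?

Let's start with what the ELISA sees, which is the interleukin-8 accumulated in the medium over 24 hours. That depends on signalling, but also on how many cells remain alive and able to make and secrete protein. So we need to ask what this treatment would do if acetate had no anti-inflammatory action at all.

Sodium acetate gives two dissolved particles per formula unit, so 600 mM adds roughly 1,100 to 1,200 mOsm/kg to medium that starts near 300. We are bathing the cells in about five times their normal osmolality, well above that of seawater, for a day. They will shrink sharply, translation will stall, junctions will fail, and many will probably die or detach. Mature Caco-2 monolayers are fairly robust, but colonic acetate is only in the tens of millimolar. Losing about 70% of secretory capacity would explain the whole result, and this exposure could easily do that.

Could damage push the signal the other way? Moderate hypertonicity can induce interleukin-8, but that requires working protein synthesis, and these cells hold little ready-made interleukin-8 to spill when they die. Our controls would not expose the problem either. Unstimulated wells give us a low baseline, and centrifugation discards the detached cells that might have warned us.

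We therefore could not conclude that acetate specifically dampens inflammatory signalling. The likeliest reading of the 70% fall is osmotic injury and cell death. We should repeat with roughly 1 to 60 mM acetate at matched pH, pair each dose with equimolar sodium chloride, and measure viability and monolayer integrity at 24 hours. If interleukin-8 falls further than with the salt control while the cells stay healthy, ideally with reduced early NF-κB activation, we would have evidence for an effect on signalling.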